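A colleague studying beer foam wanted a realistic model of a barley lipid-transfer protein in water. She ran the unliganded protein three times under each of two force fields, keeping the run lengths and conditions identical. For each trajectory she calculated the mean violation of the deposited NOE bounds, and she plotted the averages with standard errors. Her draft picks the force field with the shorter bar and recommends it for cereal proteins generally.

The figure needs recalculating before it supports either choice. The spectrometer observed many molecules at once, so a contact made in only one trajectory may satisfy its bound in the combined ensemble. Separate scoring penalizes the other two trajectories anyway.

For each proton pair, she should average r^−p over the frames of all three runs and raise the result to −1/p. The exponent is 3 for windows up to about the tumbling time and 6 for much longer ones. She should then sum the excesses over the upper bounds and divide by the total restraint count.

Next, she should sort the violations by size. One wrongly assigned aromatic ring could decide which bar is shorter. Any defensible reassignment belongs in both calculations, with the original scores shown alongside. Dropping each run in turn will show whether the preference holds.

The recommendation for cereal proteins should go. Repeats of one protein cannot reveal how the next will behave. That claim would take dozens of proteins, several structural metrics and a mixed-effects model with protein as a random effect.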